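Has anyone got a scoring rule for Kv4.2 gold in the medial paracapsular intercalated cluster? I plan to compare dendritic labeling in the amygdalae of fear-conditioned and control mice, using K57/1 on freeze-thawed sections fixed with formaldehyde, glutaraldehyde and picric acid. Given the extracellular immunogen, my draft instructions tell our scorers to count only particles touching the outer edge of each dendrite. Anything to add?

Your scorers would be skipping the real label. Although raised against a predicted extracellular loop, K57/1 decorates the inner edge of the membrane in aldehyde-fixed mouse intercalated neurons.

Have them record both edges in a first batch that includes Kv4.2 knockout sections and wild-type sections stained for the channel's C-terminus. Inner gold qualifies as specific when the knockout abolishes it and the C-terminal antibody shows the same distribution. With that confirmed, rewrite the instructions to count inner-edge particles per micrometer of membrane in both groups.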